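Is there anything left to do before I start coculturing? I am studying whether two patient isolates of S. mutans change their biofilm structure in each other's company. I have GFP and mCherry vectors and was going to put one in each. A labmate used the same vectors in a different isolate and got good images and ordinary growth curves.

**Best answer:** Put each vector into each isolate, then compare the four single-strain biofilms with their untagged parents by confocal microscopy, using the same counterstain throughout. Drop any version whose structure repeatedly falls outside its parent's replicate range, and choose your two colors from what remains.

Your labmate's success does not carry over, because a construct that is harmless in one background can cause aggregation in another. Growth curves cannot show how cells are arranged, either. Support for this effect is only qualitative, so test mCherry rather than abandoning it.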